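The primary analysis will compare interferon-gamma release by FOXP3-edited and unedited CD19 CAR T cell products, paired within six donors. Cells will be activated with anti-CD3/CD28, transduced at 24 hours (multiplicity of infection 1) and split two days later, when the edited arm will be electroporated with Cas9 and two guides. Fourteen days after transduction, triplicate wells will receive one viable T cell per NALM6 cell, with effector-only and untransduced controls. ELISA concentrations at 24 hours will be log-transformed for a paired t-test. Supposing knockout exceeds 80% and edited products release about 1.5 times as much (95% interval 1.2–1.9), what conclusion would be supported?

Because wells receive equal numbers of viable T cells, the assay measures output per product cell, which depends partly on the fraction carrying the CAR. Editing could shift that fraction, but explaining the whole effect would require something like 45% CAR-positive cells against 30%, consistently across donors. Both arms come from one transduced culture and are split after 48 hours, when integration is largely complete. Electroporation is unlikely to enrich transduced cells that much, and CAR staining at harvest would readily confirm this.

The edited arm also differs in having undergone electroporation and DNA cutting. Acute stress should have subsided over the twelve days before testing, although a lasting change in subset composition is possible. This leaves the product comparison intact, but attributing the effect specifically to FOXP3 loss would need a control edited at an irrelevant locus.

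Assuming low release in the control wells, the supported conclusion is that FOXP3-edited products release about 50% more interferon-gamma than donor-matched unedited products after 24 hours with NALM6 (geometric mean ratio 1.5, 95% interval 1.2–1.9). The interval excludes no difference. The result concerns cytokine release by the product and does not by itself establish better killing or persistence.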